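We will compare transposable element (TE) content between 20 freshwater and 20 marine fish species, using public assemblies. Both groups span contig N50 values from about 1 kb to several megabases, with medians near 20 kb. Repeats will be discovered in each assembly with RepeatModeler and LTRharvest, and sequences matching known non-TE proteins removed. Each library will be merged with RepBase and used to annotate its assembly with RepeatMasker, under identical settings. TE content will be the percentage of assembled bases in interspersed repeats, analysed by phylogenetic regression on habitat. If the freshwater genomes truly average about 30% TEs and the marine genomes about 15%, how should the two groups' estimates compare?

If this comparison ended up misleading you despite identical settings, I would look first at the assemblies, because RepeatMasker cannot count sequence that was never assembled. Long, young, nearly identical TE copies tend to collapse or drop out, and LTRharvest will find few intact elements in contigs of a kilobase or so. Your poorest assemblies will therefore underestimate TE content, sometimes considerably.

However, both groups have similar ranges and medians of contiguity, so that loss is not lined up with habitat. Broken copies also still count, since you are measuring masked bases and RepeatMasker recognises fragments. As a rough illustration, losing a third of the TE sequence from both groups would turn 30% and 15% into about 22% and 11%, allowing for the smaller assemblies. The TE-rich genomes might lose proportionally more, but to erase the gap they would have to lose about 60% of their TE bases while the marine genomes lost none. That is implausible with such similar assembly quality.

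The other thing identical settings cannot equalise is library coverage. RepBase represents some fishes, notably zebrafish, much better than others, which could favour their freshwater relatives. Building a de novo library for every species removes much of that advantage, because the abundant families that supply most TE bases are the easiest to discover. I would expect a residual effect of a few percentage points at most, against a true gap of fifteen.

You should see clearly higher estimates in the freshwater group, at roughly twice the marine value. Both means will probably be somewhat low, perhaps 20–27% against 10–14% as a rough guess, with extra scatter from the most fragmented assemblies. Adding log contig N50 as a covariate may absorb some of that scatter. The strength of the phylogenetic support will depend on how many independent habitat transitions you sample, but the plan should recover the difference.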